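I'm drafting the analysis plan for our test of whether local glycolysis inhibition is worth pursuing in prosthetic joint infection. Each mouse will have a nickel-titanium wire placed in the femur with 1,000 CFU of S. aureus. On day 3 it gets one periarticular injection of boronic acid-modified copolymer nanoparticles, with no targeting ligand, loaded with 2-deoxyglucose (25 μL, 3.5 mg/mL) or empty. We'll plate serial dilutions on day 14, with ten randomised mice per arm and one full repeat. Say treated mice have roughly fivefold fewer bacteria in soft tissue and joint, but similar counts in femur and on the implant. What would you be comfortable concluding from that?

Let's put the dose on the board. We inject 25 µL at 3.5 mg/mL, or about 88 µg. Even if all of that is 2-deoxyglucose, we have only about 0.5 µmol, roughly 4 mg/kg, and less if the figure includes polymer. Spread through an assumed 100 µL of tissue, that is at most about 5 mM, comparable to blood glucose. Local inhibition is plausible, while a substantial systemic effect is not.

Could the drug act directly on the bacteria? It could, particularly near the fresh depot. However, it competes with continually supplied glucose, S. aureus can also use amino acids and lactate, and free drug should clear within hours. Sustained direct suppression over eleven days seems unlikely to dominate, although an early effect could carry forward. Either way, the treatment comparison holds. This would matter only if we credited immune cells, which colony counts cannot identify as the cause, especially with untargeted particles.

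Next we compare reach with persistence. A periarticular injection has much better access to soft tissue and joint than to the marrow canal and wire, so the pattern is plausible. Fivefold is about 0.7 log, or a little over two bacterial doublings, which survivors could recover within days or less. Seeing that difference eleven days after one dose is encouraging, but the untouched reservoir could erase it later. Unchanged implant counts could reflect either poor delivery or biofilm tolerance.

Provided the difference holds in the repeat, we can conclude that one injection of 2-deoxyglucose-loaded particles lowers day 14 soft-tissue and joint burden by about 80% relative to empty particles, with no detectable benefit in femur or on the implant. That justifies pursuing it as an adjunct, for example with antibiotics or repeated dosing. We should report each site separately and leave clearance, the responsible cell type and confirmation of glycolysis inhibition for follow-up work.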